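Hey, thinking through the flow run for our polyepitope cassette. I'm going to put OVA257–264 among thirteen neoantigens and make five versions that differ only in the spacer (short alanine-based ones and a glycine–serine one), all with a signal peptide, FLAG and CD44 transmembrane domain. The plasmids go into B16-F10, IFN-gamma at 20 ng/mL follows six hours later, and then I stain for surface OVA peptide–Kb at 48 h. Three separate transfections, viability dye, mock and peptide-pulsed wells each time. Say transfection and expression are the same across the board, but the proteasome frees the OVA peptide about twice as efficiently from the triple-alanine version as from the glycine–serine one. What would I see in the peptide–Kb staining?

The signal peptide sends the cassette into the ER, away from the proteasome. However, failed translocation and ER-associated degradation return some product to the cytosol. If expression yields roughly a million copies per cell over the experiment, even a few percent supplies tens of thousands of substrates, and an artificial polyepitope probably misfolds more often than that. Routing would erase the advantage only if the glycine–serine version supplied about twice as much substrate, which is unlikely with shared targeting sequences and equal expression.

Saturation could also compress the difference. However, IFN-gamma-treated cells carry roughly 100,000 Kb molecules, while processing probably yields hundreds to thousands of OVA complexes, leaving ample capacity. The 42 hours of induction allow Kb and TAP to rise, and complexes turn over within hours, so staining should track recent supply. Weak expressers may remain below detection.

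The triple-alanine version should therefore stain more strongly, approaching twice the background-subtracted signal of the glycine–serine version among comparable transfected cells. Both should lie above mock and well below peptide-pulsed cells. The positive percentage should also rise, although it need not double because it depends on the gate.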